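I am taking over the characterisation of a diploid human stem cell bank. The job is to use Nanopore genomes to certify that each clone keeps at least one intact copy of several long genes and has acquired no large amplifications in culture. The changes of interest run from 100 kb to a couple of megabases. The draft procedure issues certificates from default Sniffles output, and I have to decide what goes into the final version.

Depth follows copy number even when Sniffles reports nothing. At PRKN, its coverage filter can discard the larger of two deletions, falsely implying an intact allele. SNCA gains escape even tuning and realignment, seemingly through the caller's own limits. Our loci might suffer likewise, so I will test a known positive, add a pass with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, and check new calls for junction reads. I will also plot depth and use optical mapping for gains and unexplained dips. Certificates will wait until every clear shift is accounted for.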